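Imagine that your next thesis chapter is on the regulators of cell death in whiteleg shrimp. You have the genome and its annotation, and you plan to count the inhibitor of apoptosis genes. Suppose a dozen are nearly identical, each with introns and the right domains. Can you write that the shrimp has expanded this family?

First ask what was repeated. This genome holds many copies of a large DNA virus whose host-like genes, predicted introns and all, appear to inflate the innexin and hyperglycemic hormone counts. That doesn't settle your family, so look.

Align the contigs against each other and follow the shared block, for hundreds of kilobases if need be. Search it using proteins and profiles. Copies surrounded by viral polymerase, capsid and envelope genes are virus-borne. Give those a separate table, and write your expansion argument around copies in distinct, ordinary shrimp DNA.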